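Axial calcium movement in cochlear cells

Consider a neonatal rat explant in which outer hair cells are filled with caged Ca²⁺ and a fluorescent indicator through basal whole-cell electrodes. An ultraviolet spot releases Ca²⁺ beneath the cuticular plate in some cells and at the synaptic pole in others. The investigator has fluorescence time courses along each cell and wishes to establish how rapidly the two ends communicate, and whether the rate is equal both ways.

Such records arise while the electrode exchanges its contents with the cytoplasm. Fresh cage keeps entering and probably captures Ca²⁺ approaching the base, so spread can appear both slow and lopsided. Controlled concentrations do not compensate for this distortion.

Measure intact cells instead. Incubate with NP-EGTA AM and Fluo-4 AM, each at 20 µM, in DMEM containing 250 µM sulfinpyrazone for 40 minutes at 37°C. Rinse, flash one end without patching, and obtain speed from distance versus half-rise time. Judge directionality from equally large responses in cells loaded together.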